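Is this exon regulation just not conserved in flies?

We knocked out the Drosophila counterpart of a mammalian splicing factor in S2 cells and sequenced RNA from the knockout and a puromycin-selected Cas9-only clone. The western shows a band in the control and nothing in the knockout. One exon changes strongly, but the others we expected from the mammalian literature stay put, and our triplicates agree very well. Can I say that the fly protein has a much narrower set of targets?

Data like these come from two lines that have each been through selection and cloning, and a control can emerge with far less protein than the starting culture while still giving a band. You then measure the effect of losing that remainder. A control at a quarter of normal shows a quarter of a linear response, and perhaps nothing for an exon with a threshold. Your one responder might simply need very little protein, and triplicates would all share the bias.

First, blot several control clones beside full, half, quarter and eighth loads of parental S2 lysate, with a loading marker. Pick controls close to parental expression. Then compute spliced/(spliced + unspliced) at each relevant junction in those controls, the knockout and the parental cells, confirming several established targets by RT-PCR. Graded rescue up to the parental level and brief RNAi in parental cells help separate dosage from clonal adaptation.

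Nobody knows how often controls run low, so yours may be fine. Until you check, report only that these clones differ little and that regulation at normal levels remains possible.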